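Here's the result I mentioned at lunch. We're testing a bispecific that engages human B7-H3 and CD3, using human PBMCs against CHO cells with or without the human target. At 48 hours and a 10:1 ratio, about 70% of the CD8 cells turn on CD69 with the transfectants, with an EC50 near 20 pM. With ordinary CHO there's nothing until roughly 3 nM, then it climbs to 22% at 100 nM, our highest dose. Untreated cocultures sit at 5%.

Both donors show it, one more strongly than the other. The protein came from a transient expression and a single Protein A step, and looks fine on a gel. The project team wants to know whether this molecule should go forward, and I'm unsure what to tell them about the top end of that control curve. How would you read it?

I would read it as real T cell activation independent of human B7-H3, most likely from the preparation. Tell the team to continue, with final nomination depending on a repeat with clean monomer. The control response starts about 150-fold above your EC50, which is encouraging, though not a clinical safety margin.

There are four causes to consider, likeliest first:

1. Aggregates or mispaired CD3 homodimers are clustering CD3. Both can survive Protein A and be missed on a gel, and 1% contamination at your top dose is about 1 nM. Remove aggregates by preparative SEC. Homodimers of similar size usually need intact mass analysis to detect and ion exchange to remove.
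2. The Fc is binding monocyte Fc receptors and crosslinking CD3. This becomes my first suspect if it isn't silenced, and LALA-PG or an equivalent is the fix.
3. Endotoxin is activating monocytes and inducing bystander CD69. Test the stock, aiming below about 0.5 EU/mg, and remake it if high.
4. The CD3 arm itself is activating or sticky at high concentrations, which may require a weaker or cleaner binder.

Start with analytical SEC and an endotoxin test, which take a day. Then compare the current material with fresh monomer from 0.1 pM to 100 nM on transfectants, parental CHO and PBMCs alone. Use three or four donors, including your stronger responder, and add an irrelevant-target CD3 bispecific in the same format. Avoid concentrating the monomer hard, since aggregates can reform.

If polishing removes the background and preserves potency, go forward. If it persists in PBMCs but disappears with purified T cells, suspect the Fc, provided endotoxin is low. If it requires parental CHO, check for binding to those cells, including hamster B7-H3, even if your binder misses the mouse protein. Preblock them with excess B7-H3 antibody against the same epitope. A drop with that antibody but not an isotype control suggests on-target activity through the hamster protein.

Measure CD25, killing and cytokines too, because CD69 is easily triggered. A small residual CD69 rise alone wouldn't stop me, but cytokine release without target from clean, Fc-silent monomer would justify reengineering.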